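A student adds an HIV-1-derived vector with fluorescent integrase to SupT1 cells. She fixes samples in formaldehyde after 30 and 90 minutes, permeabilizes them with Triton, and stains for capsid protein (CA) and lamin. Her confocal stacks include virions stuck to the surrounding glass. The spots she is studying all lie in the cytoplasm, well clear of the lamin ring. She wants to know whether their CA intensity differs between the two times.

**1. When does routine staining underestimate CA in T cells, and does that apply here?**

The problem arises inside the nucleus, where the host protein CPSF6 coats capsids and keeps antibodies off them. Efficient staining of those complexes in SupT1 cells takes both PF74, to displace CPSF6, and methanol extraction after fixation. This student's spots are cytoplasmic, however, and do not carry that nuclear coat. Her formaldehyde and Triton preparation is appropriate, and she can use the images she already has. Adding PF74 would expose the particles to a drug that acts on capsids without improving their detection.

**2. How should she make the comparison?**

She should first confirm that both samples were stained alike and imaged with the same settings, without saturated pixels. Next, she should segment spots in three dimensions in the integrase channel, because selecting on CA would discard the weakest particles. The lamin signal lets her confirm that each segmented spot is outside the nucleus and away from its envelope.

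She then subtracts local background and records each spot's mean CA intensity. After measuring glass-bound virions in the same way, she divides each cellular value by the virion average for that coverslip. Finally, she compares the distributions at 30 and 90 minutes, using independent experiments as the replicates.

**3. What could she conclude if the later spots were dimmer?**

She could report a decline in CA signal per cytoplasmic spot, with no reason to blame CPSF6. The usual limits of intensity measurements still apply. Only about half of a virion's CA forms the capsid, so release of the remainder after fusion can lower the signal while the capsid stays whole. Some spots may also be unfused virions in endosomes, or several particles too close to resolve. A claim that capsids had broken would need higher-resolution imaging.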